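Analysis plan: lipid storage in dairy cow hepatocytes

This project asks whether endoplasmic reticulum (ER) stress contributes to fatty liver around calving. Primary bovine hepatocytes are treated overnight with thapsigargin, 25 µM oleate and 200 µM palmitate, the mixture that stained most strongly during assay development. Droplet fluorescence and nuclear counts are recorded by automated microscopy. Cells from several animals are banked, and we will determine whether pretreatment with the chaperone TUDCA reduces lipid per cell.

Rescue will be assessed across palmitate doses, because the brightest mixture can conceal it completely. Heavy loads deposit much of their lipid without any added stressor.

Oleate will stay at 25 µM, with palmitate at 0, 50, 100 and 200 µM. Every dose will include fatty acids alone (F), with 1 µM thapsigargin (S), with thapsigargin after 500 µM TUDCA (R), and with TUDCA only. Carrier and single-drug controls will complete the plate.

For each animal and dose, we will report the stressor's share, (S − F)/S, and the fraction rescued, (S − R)/(S − F). The latter will be omitted where S approaches F.

The primary comparison will use the lowest load at which S clearly exceeds F, chosen in a pilot and confirmed in independent preparations. We anticipate 0–50 µM, although that range rests on limited human-cell evidence.

Interpretation will require stable nuclear counts and suppression of CHOP and spliced XBP1 by TUDCA at about 4 hours. Rescue restricted to low doses will support an ER stress contribution at those doses, allowing for TUDCA's other actions.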